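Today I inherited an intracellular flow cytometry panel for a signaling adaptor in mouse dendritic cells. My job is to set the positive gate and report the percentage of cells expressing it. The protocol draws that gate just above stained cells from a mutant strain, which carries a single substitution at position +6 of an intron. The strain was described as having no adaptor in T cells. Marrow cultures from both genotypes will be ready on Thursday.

What tells me that these mutant dendritic cells are empty? So far I have only a statement about T cells. The two critical donor bases are intact, so some normal message may be made in another lineage. An in-frame skip could also preserve my epitope, and a cytometer cannot distinguish that product by size. I should assume some real staining until I have checked. A gate placed above it would count dim, adaptor-positive cells as negative.

The essential addition is a dendritic cell culture from a validated deletion. I will fix, permeabilize and stain it alongside wild type and the splice mutant, then acquire all three at identical settings. If the mutant is brighter than the deletion, that points to residual adaptor, and I will gate on the deletion. Using median fluorescence, I can roughly estimate the remainder as (mutant − deletion)/(wild type − deletion).

Some splice alleles really are null. If mutant and deletion overlap while wild type separates clearly, I can keep the existing control for these cells and this antibody.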